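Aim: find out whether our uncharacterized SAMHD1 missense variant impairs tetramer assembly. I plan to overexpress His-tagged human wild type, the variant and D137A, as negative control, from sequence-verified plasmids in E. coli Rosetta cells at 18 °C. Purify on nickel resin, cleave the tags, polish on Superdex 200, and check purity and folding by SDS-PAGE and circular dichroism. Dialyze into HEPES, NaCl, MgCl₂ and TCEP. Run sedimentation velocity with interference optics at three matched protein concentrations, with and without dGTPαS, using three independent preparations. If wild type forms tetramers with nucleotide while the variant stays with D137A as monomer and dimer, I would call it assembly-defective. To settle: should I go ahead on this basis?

SAMHD1 assembles when a guanine nucleotide occupies its first allosteric site and a deoxynucleoside triphosphate occupies the second, with magnesium coordinating their phosphates. The absence of GTP might therefore look troublesome, but dGTPαS can fill both sites. D137A disrupts guanine recognition at the first, making it a suitable negative control.

A false defect would require something that removes variant tetramers while sparing wild type. Nucleotide depletion during the long run is one possibility, since the analogue is not necessarily inert. However, wild-type tetramers would show that the supply is adequate for a normal enzyme. The variant would have to consume it much faster, or lose its tetramers more readily. The former is unlikely, and the latter is itself a defect in maintaining the assembly. Misfolding is another possibility, and circular dichroism could miss a local change. Still, gel filtration and sedimentation would reveal substantial aggregation, and a local change that prevents tetramer formation would be a mechanism for the defect.

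The measurement suits these materials. Interference optics avoid the strong ultraviolet absorbance of the nucleotide, and a small mismatch in free nucleotide or salt would not sediment like a tetramer of roughly 290 kDa. Tag cleavage removes a possible influence on association, while TCEP limits disulfide-linked species. Rapid exchange could blur the boundaries, but three matched concentrations should help expose weakened association. Nucleotide carried over from the bacteria would be evident if it produced tetramers in the samples without added activator. Bacterial protein lacks regulatory phosphorylation, which limits extrapolation to cells but applies equally to all three proteins.

No remaining risk warrants altering the design, so the work should go ahead as planned. If the folded variant stays with D137A while wild type forms tetramers, it can be called assembly-defective with fairly high confidence, at the protein and nucleotide concentrations tested.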